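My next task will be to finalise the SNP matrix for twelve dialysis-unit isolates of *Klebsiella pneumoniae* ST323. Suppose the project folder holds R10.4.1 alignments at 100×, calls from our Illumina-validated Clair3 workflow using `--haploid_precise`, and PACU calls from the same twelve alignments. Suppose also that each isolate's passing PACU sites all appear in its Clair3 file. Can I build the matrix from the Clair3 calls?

Yes, I can. With ST323 nanopore reads, that flag can remove sound SNPs that Clair3 has genotyped as heterozygous, so I would ordinarily want another caller's view before reading absence as reference. The sign of trouble would be a site that passes in PACU and is missing from Clair3. Here PACU covers every alignment and offers no such site, so the comparison is already complete and there is nothing to rescue. I'll keep the calls as they stand, merge them and count the pairwise differences.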